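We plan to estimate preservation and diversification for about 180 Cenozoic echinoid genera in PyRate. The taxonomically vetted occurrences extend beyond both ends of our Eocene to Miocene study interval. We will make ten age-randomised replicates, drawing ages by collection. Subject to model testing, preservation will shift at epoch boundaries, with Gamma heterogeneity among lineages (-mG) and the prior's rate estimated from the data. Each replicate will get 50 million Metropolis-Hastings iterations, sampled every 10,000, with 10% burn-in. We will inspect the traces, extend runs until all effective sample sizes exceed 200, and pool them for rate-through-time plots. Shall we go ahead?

Our main worry is that one epoch could appear richer in originations or extinctions than its neighbour merely because its rocks are better sampled. Echinoid-bearing carbonates are unevenly distributed through time, so a thin Oligocene record could exaggerate late Eocene losses. Letting preservation shift at epoch boundaries addresses that directly. Burrowing irregular echinoids also fossilise more readily than regular ones, which is the kind of difference the Gamma heterogeneity should absorb. Regional or within-epoch gaps may remain, but they limit how finely we interpret the curves without undermining the design.

Could the limits of the interval create false bursts? They could if we had cut the records there, but our occurrences run beyond both ends, so first and last appearances should not pile up at the boundaries. Drawing ages by collection keeps fossils found together at the same age, and vetting reduces spurious short-lived genera. Estimating the prior's rate also lessens the risk that an arbitrary default governs the sparsely sampled epochs.

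Then we have to consider whether replicates might disagree because their chains mixed differently, which we could mistake for dating uncertainty. With up to about 360 origination and extinction times, slow mixing is possible, and we cannot be sure that 50 million iterations will suffice. But each run leaves 4,500 samples after burn-in, and we are already committed to inspecting traces and extending runs until effective sample sizes exceed 200. A slow chain should therefore cost us computing time without slipping unnoticed into the pooled result. Ten replicates are a reasonable basis for carrying the age uncertainty into the plots.

Yes, we should go ahead as planned. We will let the model test settle the preservation scheme, run the replicates to the stated criteria, and pool them to describe genus-level rates from the Eocene through the Miocene.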